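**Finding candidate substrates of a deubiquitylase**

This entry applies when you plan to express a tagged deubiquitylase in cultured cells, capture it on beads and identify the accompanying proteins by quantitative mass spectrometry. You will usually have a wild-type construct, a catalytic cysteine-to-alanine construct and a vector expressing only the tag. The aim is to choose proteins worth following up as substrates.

1. **Keep every protein enriched by wild type over the tag, even if the mutant loses it.** Demanding mutant enrichment can discard good candidates. Overexpressed UCHL3 recovers its in vitro substrate Ku80 from U2OS cells, whereas its C95A mutant does not. How far this extends to other enzymes is unsettled.

2. **Score the mutant against the tag separately, and add its hits.** It may contribute other partners. Twofold enrichment at a 5% false discovery rate is a conventional starting cutoff for both baits.

3. **Blot small pulldowns of all three constructs for any partner of special interest.** Match bait recovery so that the lanes are comparable. Use wild type against the tag if the mutant loses the partner, and both baits if it recovers at least as much. If neither beats the tag, try another partner. The result applies only to that partner and does not explain a loss.

4. **Assay catalysis separately, because binding does not demonstrate it.** Split the purified, ubiquitylated candidate between tagged enzyme and tag alone, then blot for ubiquitin. Pursue candidates that lose ubiquitin with the enzyme.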